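It is tempting to read a simulated preference for magnesium over calcium as chemistry. However, when both ions have their charges reduced by the same habitual factor, calcium can bind carboxylate groups too weakly, probably because it holds more charge in reality. Each ion needs its own calibration.

Stem-cell-derived lung cells are misjudged in a related way. Cultured with the fibroblasts on which primary lung cells depend, they shed identity markers and look less authentic than they otherwise would. The mechanisms differ, but in each comparison equal settings impose unequal penalties.

**Worked case**

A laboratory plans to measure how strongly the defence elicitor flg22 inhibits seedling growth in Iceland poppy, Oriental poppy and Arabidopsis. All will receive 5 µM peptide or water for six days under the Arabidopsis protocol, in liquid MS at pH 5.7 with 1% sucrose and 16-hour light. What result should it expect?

One contestant has supplied the conditions for all three, an arrangement that tends to flatter it. The medium is the common scaling factor, and the poppies may be disadvantaged like calcium or the derived cells. Arabidopsis should be inhibited. In cultivated poppy, however, sucrose medium can conceal a real response, so these relatives might show little inhibition and be wrongly declared insensitive.

That forecast needs a calibration for each species. Treat seedlings in sucrose-free MS alongside the 1% version, with mock and flg22 groups of at least eight, equal MS strength and the same replacement schedule. Repeat independently. Masking should appear as inhibition that strengthens when sugar is left out. Wherever it does, and controls stay healthy, measure that species' response without sucrose.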